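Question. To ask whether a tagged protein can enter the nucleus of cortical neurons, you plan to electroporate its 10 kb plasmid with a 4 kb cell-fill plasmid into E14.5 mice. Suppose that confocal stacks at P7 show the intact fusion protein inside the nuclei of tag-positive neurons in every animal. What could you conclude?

Model answer. Two differently sized DNAs are being drawn through tissue, which probably filters them by mobility. The larger tends to end up in later-born, superficial neurons, while the smaller also reaches deeper ones. This misleads whenever the fill is taken as proof of the other plasmid's presence, or fill-only cells are used as controls.

That offset may well occur here. However, the question is whether the protein can enter a nucleus, and it is seen directly in the cells that make it. Deeper neurons lacking the construct cannot undo that observation.

Conclude that the tagged protein can enter the nucleus in these neurons, and report the localisation using the plasmids as they are.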